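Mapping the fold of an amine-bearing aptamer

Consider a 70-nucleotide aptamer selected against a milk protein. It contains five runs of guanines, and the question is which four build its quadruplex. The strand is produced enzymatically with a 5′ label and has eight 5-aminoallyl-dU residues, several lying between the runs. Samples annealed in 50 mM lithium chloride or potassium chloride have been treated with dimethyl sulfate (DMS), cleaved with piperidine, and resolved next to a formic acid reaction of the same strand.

Three kinds of residue produce bands on this gel. Adenine appears strongly only in the formic acid lane, while guanine and aminoallyl-dU (X) appear in both that lane and the DMS reference. Cytosine and unmodified thymine leave gaps. Thus the familiar A+G and G patterns become A+G+X and G+X.

A reader who expects gaps at X will mistake the bands between runs for guanines. The numbering then drifts further with each one, and protection may be credited to the wrong run.

To avoid this, sketch the predicted gel with every X included, placing residue n at a fragment length of n−1. Align the sketch using a characteristic group of bands, as the shortest fragments may be missing. Use the sequence to tell G from X. Correct for background, divide by total lane signal, and evaluate 1 − (potassium intensity / lithium intensity) at guanines alone. The four protected runs are the likely core.

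Cleavage at X rests on sparse evidence, and its mechanism is unknown. You can test your assignments with an all-thymine counterpart, comparing patterns because exact mobilities may differ.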